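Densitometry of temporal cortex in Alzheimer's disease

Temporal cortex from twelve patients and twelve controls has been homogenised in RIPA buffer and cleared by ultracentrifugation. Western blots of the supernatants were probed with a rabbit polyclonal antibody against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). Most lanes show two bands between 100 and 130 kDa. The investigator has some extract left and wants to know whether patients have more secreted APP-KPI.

Do not add the bands together. Anti-KPI can detect a species near 100 kDa that neither sAPPα nor sAPPβ antibodies recognise, possibly immature APP or the related protein APLP2. Including it could hide or create a group difference. The evidence rests on one antiserum and a few extracts, so assign your own bands.

Run pooled extract on a 7.5% gel and probe with anti-KPI and mouse cleavage-specific anti-sAPPα in separate fluorescence channels. Run anti-sAPPβ in parallel lanes. Find the KPI band overlapping the upper sAPPα band, since the lower sAPPα band derives from KPI-free APP695. Enclose only that KPI band in a fixed-size box whose bottom edge lies at the intensity minimum above the 100 kDa band. Subtract band-free background, normalise to loading, and record the lower band as unidentified.

Report the result as pooled APP-KPI immunoreactivity. RIPA supernatants retain full-length APP even after ultracentrifugation, and it migrates too close to the secreted forms to be separated reliably. To compare secreted APP-KPI, measure the upper band detected by each cleavage-specific antibody.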